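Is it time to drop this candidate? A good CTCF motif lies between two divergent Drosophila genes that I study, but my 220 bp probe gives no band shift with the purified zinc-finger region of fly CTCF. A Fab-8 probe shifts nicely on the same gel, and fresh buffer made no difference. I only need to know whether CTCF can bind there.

Your result is inconclusive, because the isolated fingers can miss sites that complete fly CTCF binds. Shifting Fab-8 does not exclude that.

Express the full-length protein as a GST fusion in E. coli, which can produce it in active form, and check that it is intact. Titrate from about 0.2 µg, alongside Fab-8, an unrelated probe and GST by itself. If your candidate shifts and the controls behave, it is bound, whatever the fingers showed. Drop it only if it remains free throughout a titration that shifts Fab-8.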